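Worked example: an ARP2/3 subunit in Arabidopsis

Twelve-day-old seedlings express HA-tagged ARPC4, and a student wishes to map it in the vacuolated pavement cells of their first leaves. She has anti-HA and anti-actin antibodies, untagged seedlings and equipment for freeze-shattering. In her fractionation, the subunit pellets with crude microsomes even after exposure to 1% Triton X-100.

The customary sequence of aldehydes followed by detergent can leave these cells nearly blank by extracting the complex. Insolubility in microsomes is no guarantee against this, and a gentler detergent such as saponin has not been shown to prevent it.

The decisive change is early treatment with MBS, which links amines to thiols. The student prepares 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9. Leaves spend 20 minutes at room temperature in this solution with 400 µM MBS, newly diluted from dry DMSO. They then spend an hour in a second portion containing 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. After washing and freeze-shattering, they receive an hour in PBS with 0.1% Triton, glycine washes and both antibodies overnight at 4°C.

She should expect granular staining, brighter puncta and a nuclear pool. Actin without HA suggests extraction, whereas absence of both suggests poor access. Because the procedure has limited supporting evidence, she also images untagged and MBS-free leaves without changing settings.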